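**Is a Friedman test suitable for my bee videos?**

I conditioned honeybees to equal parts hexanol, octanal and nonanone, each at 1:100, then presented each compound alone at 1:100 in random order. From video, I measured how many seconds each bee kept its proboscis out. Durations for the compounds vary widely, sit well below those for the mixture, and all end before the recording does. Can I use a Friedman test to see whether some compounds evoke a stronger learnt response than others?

**Best answer**

Yes. Testing at training strength causes trouble when responses hit a ceiling, as when weak and strong memories both score "yes". You would then add tests about tenfold below the weakest training concentration. Your durations are graded and have room to rise, so that extra step is unnecessary.

Run Friedman's test with bee as the block. If it is significant, follow with paired Wilcoxon tests at 0.05/3 for the three comparisons. Report medians and spreads, and restrict your conclusions to this particular mixture.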